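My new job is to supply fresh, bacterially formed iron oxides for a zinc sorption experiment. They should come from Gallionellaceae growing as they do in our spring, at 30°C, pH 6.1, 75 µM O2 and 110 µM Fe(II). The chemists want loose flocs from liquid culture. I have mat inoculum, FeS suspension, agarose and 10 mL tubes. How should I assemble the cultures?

Loose flocs will sink, and presumably take their makers along. In any vessel with a steep gradient, that means the conditions of growth are set by the resting place of the sediment.

If I simply cover the bottom with FeS, that resting place will have next to no oxygen. The iron oxidizers would probably stall there, leaving a culture dominated by other bacteria. I could hand over material aged on an anoxic sulfide surface, and the chemists would take its behaviour for that of spring oxides.

So the flocs need an FeS-free ledge next to the iron source. I'll let 2 mL of 0.5% agarose medium set for 30 minutes, tilt the tube to 45°, and cast 0.6 mL of FeS in 1.3% agarose on one side only. Over that go 4 mL of liquid, with the spring's major ions, and an air headspace. In uninoculated tubes I'll check the ledge for two weeks against 75 µM O2 and 110 µM Fe(II), changing liquid depth or plug size if needed. The chemists' flocs will come from that ledge after 14 days in darkness.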